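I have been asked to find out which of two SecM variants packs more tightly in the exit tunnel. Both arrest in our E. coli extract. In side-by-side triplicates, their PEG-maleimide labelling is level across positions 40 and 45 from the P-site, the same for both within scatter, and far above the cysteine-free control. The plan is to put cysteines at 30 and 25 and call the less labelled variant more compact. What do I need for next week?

Raw percentages cause trouble when constructs level off at different heights outside the tunnel. An extended SecM chain can top out at around half the level of a compact one, and at an exposed position it then looks like the better protected of the two. With unequal or unknown plateaus, I would need to follow each chain inward from 45 to 20 and compare where its signal falls away.

These two share a plateau, though. The agreement between 40 and 45 says that labelling has stopped rising, the variants agree with each other, and the signal is too far above the control for this to be two failed reactions matching. Dividing both by the same plateau would leave their order unchanged. The direct comparison is sound.

That leaves the bench work.

1. I will prepare each variant with a lone cysteine at 30 and, separately, at 25. Both variants arrest, so I have no need for truncated messages.
2. I will translate them in parallel under the conditions used for the outer positions, and isolate the ribosome complexes. Triplicates will show me the scatter, and I will carry along the cysteine-free control and known compact and extended references.
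3. Each sample will get 1 mM of 5 kDa PEG-maleimide for two hours on ice, followed by ten minutes in 100 mM DTT.
4. From the gel, I will divide the shifted band by the sum of the shifted and unshifted bands.
5. I will compare those fractions between variants at each position, counting only differences larger than the scatter.

A tighter chain draws a cysteine near the exit further into the tunnel, where the reagent has trouble reaching it. I am ordering the four templates as planned, and will report the variant with less labelling as the more compact.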